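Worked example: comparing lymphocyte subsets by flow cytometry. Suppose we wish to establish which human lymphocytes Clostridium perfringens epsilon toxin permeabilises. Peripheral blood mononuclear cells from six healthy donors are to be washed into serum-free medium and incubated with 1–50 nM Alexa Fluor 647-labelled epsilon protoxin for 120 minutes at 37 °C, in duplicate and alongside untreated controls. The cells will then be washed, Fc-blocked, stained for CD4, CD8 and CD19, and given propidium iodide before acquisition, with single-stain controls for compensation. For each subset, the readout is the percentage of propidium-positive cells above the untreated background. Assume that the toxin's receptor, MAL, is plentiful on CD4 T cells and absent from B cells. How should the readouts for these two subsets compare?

Receptor expression suggests that CD4 T cells should become propidium-positive while B cells are spared. That prediction requires the protein both to bind and to form pores, and the reagent here is the protoxin.

Might the precursor bind differently from the active toxin? It retains the receptor-binding region, so it is a reasonable probe of binding, and we would expect more Alexa Fluor 647 signal on CD4 T cells than on B cells. Our readout, however, is propidium entry, which requires a breached membrane. The protoxin's C-terminal peptide prevents it from assembling into a pore until proteolysis removes it, as normally happens in the gut.

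Nothing in this protocol supplies that step. Washed mononuclear cells in serum-free medium are unlikely to process a meaningful amount in two hours, so even at 50 nM the protein should bind without permeabilising them. Cells that die through handling will also appear in the untreated controls and be subtracted.

A negative result would therefore say nothing about which cells are susceptible. That question requires the active toxin, with a known sensitive cell line as a positive control and protoxin as a non-permeabilising control.

**Both CD4 T cells and B cells should show approximately zero propidium-positive cells above background at every concentration, despite their difference in MAL.**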